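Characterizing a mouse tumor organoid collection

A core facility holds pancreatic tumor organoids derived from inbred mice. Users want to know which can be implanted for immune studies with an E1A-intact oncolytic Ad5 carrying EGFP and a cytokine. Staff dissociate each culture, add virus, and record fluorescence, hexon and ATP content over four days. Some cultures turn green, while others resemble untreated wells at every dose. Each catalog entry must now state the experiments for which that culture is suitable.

These patterns arise because infection proceeds in stages. The virus enters, expresses E1A, and only later makes structural proteins such as hexon and destroys the cell. In mouse cells, the process can stop after early expression, with the reporter still undetectable. A culture that looks untouched may thus be infected, display more MHC I and CD80, and form tumors that respond to treatment. Cataloging by fluorescence would exclude it, so eligibility should rest on E1A.

1. Count dissociated cells and expose them to 0, 10, 100 and 1,000 PFU per cell as starting doses. Run a permissive human line alongside.
2. Blot for E1A at 24 and 48 hours. Harvest an immediately washed sample to reveal inoculum carryover. Settle faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA is insufficient, since particles can cling to the surface.
3. List every culture with new E1A as a candidate. This is the deciding step. Reject a culture only when the highest dose gives no E1A and the human control is positive.
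4. Follow EGFP, cytokine, hexon and viability through day four to annotate each entry. Work on lysis, spread or payload activity requires cultures that support those processes.
5. At about 100 PFU per cell, while E1A is detectable, stain live cells for MHC I and CD80. Never gate on EGFP. Subtract background from each median fluorescence and divide treated by mock, in three independent experiments.
6. Compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Five intratumoral doses of 7.5 × 10^8 PFU are a starting regimen. Deplete CD8 cells to test immune dependence.

The approach rests on one mouse line and one backbone, so steps 5 and 6 must establish whether each organoid behaves similarly. E1A demonstrates entry, but it has not been shown to cause the immune response.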